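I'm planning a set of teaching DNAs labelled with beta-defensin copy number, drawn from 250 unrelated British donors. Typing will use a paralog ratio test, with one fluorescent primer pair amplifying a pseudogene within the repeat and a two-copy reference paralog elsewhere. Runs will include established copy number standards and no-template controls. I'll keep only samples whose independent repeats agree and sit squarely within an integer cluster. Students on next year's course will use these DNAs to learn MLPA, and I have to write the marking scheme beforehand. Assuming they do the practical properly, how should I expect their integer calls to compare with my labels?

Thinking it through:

Both methods estimate the copy number of the same repeat, so broad agreement is the starting expectation. Standards correct for run-to-run shifts, no-template controls reveal contamination, and a shared primer pair removes much of the difference in amplification efficiency. Heteroduplexes accumulating in late cycles are a small concern if the products are separated under denaturing conditions. MLPA will be less precise at high copy numbers, where adjacent integers differ proportionally less, but that affects only the upper end of the collection.

The remaining question is whether a repeatable, integer-looking ratio must be correct. The test assumes that each donor presents exactly two amplifiable reference copies, that every repeat amplifies equally, and that nothing else competes for the primers. Pseudogenes have relatives around the genome, and an uncommon sequence variant could weaken a primer site or allow another relative to amplify. The effect would compound over cycles and recur in every replicate, while standards from other people would show nothing.

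Such errors need not fall between clusters. If one repeat copy fails to amplify, a true five reads as a clean four. If one reference allele fails, a true three reads as six. Both would pass the proposed selection. MLPA averages several probes across the repeat against several references, so a single variant is much less likely to shift its call. Among 250 unrelated donors, some carriers are plausible, although their frequency cannot be predicted from these details.

Most student calls should therefore match, but a minority of samples will probably disagree consistently, usually by one copy and occasionally by more, and in those cases the label may well be wrong. The teaching set should be typed once by MLPA before the marking scheme is fixed, with discordant DNAs removed or marked on the quality of the student's analysis.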